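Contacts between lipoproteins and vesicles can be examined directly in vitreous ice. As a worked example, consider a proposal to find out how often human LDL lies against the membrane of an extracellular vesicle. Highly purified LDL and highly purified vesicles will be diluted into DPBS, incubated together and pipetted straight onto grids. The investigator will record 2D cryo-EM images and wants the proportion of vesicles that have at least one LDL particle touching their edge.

Most microscopists would simply freeze the mixture and score the particles they see, and that is the correct approach here.

LDL becomes hard to distinguish in human plasma washed on a 100 kDa filter, where the background is highly granular, according to limited visual observations. Size exclusion chromatography is the usual choice for viewing vesicles and VLDL from that material. The present specimen, however, consists of purified components diluted in buffer. It carries no bulk plasma protein or crowd of HDL, and the mixture never meets a filter. LDL is detectable by cryo-EM in just such mixtures of purified lipoproteins and vesicles.

Apply about 3 µL to a glow-discharged holey grid, blot it and plunge it into liquid ethane. Judge the grids by the ordinary standards of ice quality and particle spread. Identify vesicles by their bilayer, and LDL as smaller, filled particles roughly 20 nm across. Count the vesicles with LDL touching their outline, divide by all vesicles scored, and report that proportion as the frequency of apparent contact.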